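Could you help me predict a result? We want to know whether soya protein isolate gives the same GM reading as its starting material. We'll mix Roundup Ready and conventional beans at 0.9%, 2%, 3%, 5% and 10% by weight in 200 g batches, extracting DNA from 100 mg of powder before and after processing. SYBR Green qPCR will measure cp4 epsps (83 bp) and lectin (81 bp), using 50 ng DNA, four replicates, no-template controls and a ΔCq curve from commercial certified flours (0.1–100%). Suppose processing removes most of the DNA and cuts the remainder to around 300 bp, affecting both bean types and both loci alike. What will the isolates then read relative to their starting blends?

The isolates should read essentially the same as their starting blends, so about 0.9%, 2%, 3%, 5% and 10%, within ordinary sampling and qPCR scatter.

Your assay measures the ratio of cp4 epsps to lectin. Losing DNA equally from both bean types and both loci lowers the yield but preserves that ratio. Fragments of around 300 bp are also comfortably longer than your amplicons. With random breakage, roughly three quarters of the targets would remain intact, and that fraction is almost identical for 83 and 81 bp. Both Cq values may rise a little, but ΔCq will stay the same. Since 50 ng of soya DNA represents roughly 40,000 haploid genomes, even the 0.9% isolate should supply a few hundred amplifiable transgene copies per reaction, which is enough to quantify.

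You might wonder whether the two bean types contain different numbers of genomes per gram. That could shift the readings somewhat from the nominal weight percentages, but each isolate comes from the very blend it is compared with. Because processing treats both bean types alike, any offset is present equally before and after. A 5% blend that reads 4.5% as powder should also read about 4.5% as isolate.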